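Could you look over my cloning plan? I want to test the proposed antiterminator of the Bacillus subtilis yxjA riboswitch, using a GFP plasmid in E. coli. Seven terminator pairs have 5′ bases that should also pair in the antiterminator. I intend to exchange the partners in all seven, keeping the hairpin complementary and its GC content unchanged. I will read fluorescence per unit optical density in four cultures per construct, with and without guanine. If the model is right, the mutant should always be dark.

Order smaller mutants. In this reporter, swapping all seven pairs impairs termination and leaves the switch stuck on, despite the preserved complementarity. You could reject a correct model.

Make one, two and three cumulative swaps from the loop end of the shared segment, and a separate series from its other end. Read each beside the unswapped switch, with and without guanine. For yxjA, expect switching to survive one swap and two from either end to lock it off. Go beyond three only if switching persists.

If a mutant stays bright, make an identical deletion in it and in the unswapped reporter, removing the aptamer together with the antiterminator's upstream strand. Measure both beside blank and no-terminator controls, and confirm that the unswapped version is dim. A mutant that is brighter beyond replicate scatter has a leaky terminator, so use fewer swaps or the opposite end. If both are equally dim, look for unintended pairing with the deleted region and redesign.

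Take the smallest mutant that is dark in both conditions as support for your model, and stop there.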